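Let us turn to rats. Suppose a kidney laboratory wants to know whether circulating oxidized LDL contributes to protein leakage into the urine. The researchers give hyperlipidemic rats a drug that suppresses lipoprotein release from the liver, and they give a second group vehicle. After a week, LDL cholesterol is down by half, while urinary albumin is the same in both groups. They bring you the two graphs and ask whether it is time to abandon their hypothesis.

Graphs like these come from an animal in which two processes are running. The liver supplies the particles that become LDL, and the body oxidizes them. The drug restricts supply, and the cholesterol assay reports that, but oxidation carries on unobserved.

So write this down, with everything relative to vehicle: total oxidized LDL is about equal to LDL concentration times oxidation per unit of LDL. Half the LDL, twice as oxidized, puts you back where you began. That can happen in normal mice briefly given the secretion blocker 4APP. The evidence is sparse and the cause unsettled, so for a week of dosing in hyperlipidemic rats you must find out directly.

First, draw blood into EDTA and antioxidants so that oxidation does not continue in the tube. Let cholesterol tell you only that the drug worked.

Second, load equal volumes of plasma and measure both apoB and oxidized phospholipid, the latter with the E06 antibody. Run native and oxidized LDL as standards.

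Third, and above all, judge success by oxidized LDL per milliliter, because that is what reaches the kidney. Choose your cutoff from the assay's precision and the differences among control rats. Show E06 over apoB separately, as oxidation per particle.

Fourth, get an independent estimate. Purify LDL by gel filtration, pooling if you must, measure hydroperoxides or 8-isoprostane at equal protein, and do our multiplication.

Fifth, if the total has not moved, go after oxidation as well. In mice, loss of the oxidase Nox2 offers a route. In rats, you would have to validate an equivalent, comparing drug with vehicle within each background.

Finally, if leakage does decline, give back oxidized or native LDL, matched for apoB, having checked the native batch for oxidation. Only the oxidized form should bring the leakage back.

For now, tell these researchers that their hypothesis may not yet have been tested.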